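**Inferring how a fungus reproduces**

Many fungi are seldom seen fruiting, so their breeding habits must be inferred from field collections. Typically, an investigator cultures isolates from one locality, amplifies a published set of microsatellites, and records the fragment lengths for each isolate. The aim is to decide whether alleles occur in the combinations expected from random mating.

A named marker is simply whatever a primer pair amplifies, and two such products may overlap, especially in panels designed without a genome. Overlapping markers are transmitted as a unit. Because the usual test permutes each separately, they bias the standardized index of association, r̄d, toward apparent clonality. Among L equally variable markers, each wholly redundant pair contributes about 2/[L(L−1)], or roughly 0.05 with seven markers. Neither clone correction nor further sampling cures this.

Begin, therefore, by aligning the primers to an assembly and retaining one dependable marker from every nested, overlapping or adjacent set. Where no assembly exists, look for constant allele-size differences and exceptional pairwise associations. These clues do not prove linkage, so treat the resulting exclusions as a sensitivity analysis.

Rebuild the multilocus genotypes, verify that their accumulation curve reaches a plateau, and clone-correct. Test both datasets with 999 permutations, relying chiefly on the corrected one, and confirm the outcome using the alternative markers. Persistent association may still reflect mixed lineages. Pruning is unnecessary if markers are known to be unlinked or serve only to distinguish clones.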